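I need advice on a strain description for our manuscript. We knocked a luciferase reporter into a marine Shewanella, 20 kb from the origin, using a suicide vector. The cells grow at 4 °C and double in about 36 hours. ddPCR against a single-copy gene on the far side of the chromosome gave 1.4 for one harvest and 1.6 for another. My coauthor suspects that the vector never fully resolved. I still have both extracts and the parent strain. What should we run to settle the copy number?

Start by recounting both extracts against a gene next to the reporter. Your present assay compares DNA copied early with DNA copied late, so one insertion could give either value. A 36-hour doubling time does not make that effect small, as the forks may be slow as well.

Choose a single-copy target within about 10 kb, beyond the homology arms and missing from the vector. Run it in duplex with luciferase, convert each channel using λ = −ln(negative droplets/total droplets), and publish λ_luciferase/λ_neighbor.

Next, grow several parent cultures at 4 °C to the same stage. Their insertion-site/neighbor ratios define one copy and its scatter. Measure neighbor/distant in these and in both old extracts, because few data exist to predict this bias. Correct each old result only with its own extract's value.

If luciferase/neighbor is near 1 and the parent also shows a raised neighbor/distant ratio of similar size, the data support a single insertion. If luciferase/neighbor stays above baseline, assay for backbone and additional insertions. Either way, sequence across the locus before submitting.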